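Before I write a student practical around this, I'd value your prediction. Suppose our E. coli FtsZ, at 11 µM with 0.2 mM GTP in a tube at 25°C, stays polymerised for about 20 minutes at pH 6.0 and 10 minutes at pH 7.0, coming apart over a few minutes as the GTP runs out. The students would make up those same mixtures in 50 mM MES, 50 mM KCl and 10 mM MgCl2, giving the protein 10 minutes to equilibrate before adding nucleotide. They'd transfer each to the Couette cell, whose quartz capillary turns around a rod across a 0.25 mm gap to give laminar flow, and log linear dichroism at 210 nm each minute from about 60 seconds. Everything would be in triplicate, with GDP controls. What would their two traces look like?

LD reports aligned polymer, so free FtsZ subunits will contribute essentially nothing, while filaments will give a clear backbone signal at 210 nm. Assembly takes seconds, so the students will miss most of the rise.

Could the flow itself break filaments and alter their lifetime? A cell like this gives shear rates of very roughly a thousand per second, which in water means stresses around a pascal. On a filament a few hundred nanometres long, that amounts to a fraction of a piconewton, enough to bias its orientation but unlikely to cause much breakage. Long bundles feel more force and might be trimmed, which would affect the signal height. To change the timing, though, shear would have to alter GTP consumption substantially. FtsZ filaments already exchange subunits within seconds, and fragments keep hydrolysing and reassembling while GTP lasts. Both samples also experience the same flow, so I'd expect your tube timings to carry over.

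The GDP controls should stay near baseline. Both GTP traces should be high at or soon after the first reading, probably higher at pH 6.0, where bundling improves alignment. **Each will hold a rough plateau and then fall to baseline over a few minutes, at about 10 minutes for pH 7.0 and about 20 minutes for pH 6.0.**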